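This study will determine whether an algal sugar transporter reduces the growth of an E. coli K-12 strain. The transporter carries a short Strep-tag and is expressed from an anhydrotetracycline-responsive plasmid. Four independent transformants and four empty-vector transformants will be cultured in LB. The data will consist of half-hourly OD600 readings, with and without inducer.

Cultures will remain uninduced until OD600 0.5, then be split to receive 0.2 µg/mL anhydrotetracycline or solvent. Dosing at inoculation is excluded because it can suppress empty-vector growth, masking a transporter effect, without affecting plasmid-free bacteria.

The outcome will be induced minus uninduced doublings, where doublings equal log2(OD at two hours / OD at induction). Values below the empty vector's will indicate inhibition.

Since this timing may not transfer between hosts, interpretation requires overlapping empty-vector curves. Failing that, we will repeat with later or weaker induction and reconfirm transporter production.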